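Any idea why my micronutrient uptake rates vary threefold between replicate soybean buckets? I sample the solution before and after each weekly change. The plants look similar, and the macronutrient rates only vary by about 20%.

Most likely you're subtracting two similar concentrations, which magnifies analytical error. If an element falls by 10% and each reading is uncertain by 3%, the uptake is uncertain by about 40%, easily enough for a threefold spread. Macronutrients are often depleted further, so they suffer less.

Check by running triplicate start and end samples from one bucket in a single batch. If the calculated rates scatter as much as your buckets do, that's your answer. Use less solution per plant or a lower, still adequate, trace supply, aiming for 30 to 50% depletion.

If they agree, look at which elements vary:

- Iron and manganese suggest precipitation or deposits on roots or bucket surfaces, especially if losses track bucket pH. Hold pH at 5.5 to 6.
- Zinc and copper suggest contamination, especially if some rates are negative. Use acid-washed plastic and remove brass or galvanized fittings.
- All traces varying together suggests a volume error. Top up to a weighed mark with deionized water and mix before the final sample.

Next run, include two aerated buckets without plants to reveal background gains and losses, and filter samples immediately before acidifying to 1 to 2% nitric acid.

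If rates stay noisy, calculate uptake from whole-plant nutrient content at two harvests, which is usually more dependable for traces. For manganese, do this even if the rates settle, or report depletion as an upper bound on uptake. Anywhere from none to over half of the manganese leaving solution may not end up in the plants, even with good pH control. Why systems differ is unclear, so don't apply a fixed correction.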